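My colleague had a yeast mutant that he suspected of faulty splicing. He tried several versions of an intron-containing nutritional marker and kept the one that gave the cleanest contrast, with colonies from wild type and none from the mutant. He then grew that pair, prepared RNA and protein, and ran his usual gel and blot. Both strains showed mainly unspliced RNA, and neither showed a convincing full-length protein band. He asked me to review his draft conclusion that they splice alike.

Carrying the best plate construct straight to the gel is what nearly anyone would do, but it cannot support this conclusion. Selecting for no mutant growth favors a feeble reporter, and wild type can live on an amount of enzyme that a blot misses. With no wild-type band, he had no way to see a reduction.

I recommended retrieving the versions he had set aside because both strains grew. He should run the whole set in both strains, looking for one of middling strength with an obvious wild-type product and clearly less in the mutant. That version belongs in the molecular panels, shown with the rest of the series, while his original remains the plate example.

His most efficient version should be loaded alongside to establish that detection works. Truncated protein, seen through an N-terminal tag, would confirm expression. If he needs an RNA comparison from the original construct, he should use quantitative RT–PCR across the exon junction, normalized to another transcript from that plasmid. For now, his draft should say that spliced product was too scarce to compare.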